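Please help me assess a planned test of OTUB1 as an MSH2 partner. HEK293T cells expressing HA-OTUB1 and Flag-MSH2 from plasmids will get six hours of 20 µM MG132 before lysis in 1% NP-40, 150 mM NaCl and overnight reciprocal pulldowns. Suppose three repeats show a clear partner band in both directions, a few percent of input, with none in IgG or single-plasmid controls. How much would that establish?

Let's follow one Flag-MSH2 molecule. It is made in excess, so it may find no MSH6 or MSH3 to pair with, and it meets far more OTUB1 than usual. Could abundance drive a contact that rarely happens normally? It could if binding is weak, so we can't infer native occupancy. But both proteins naturally occur in these cells and can reach the nucleus, and our controls exclude sticking to beads or the wrong antibody. Nothing here particularly suggests that the tags create the binding.

Next, our molecule spends six hours with the proteasome blocked, and some copies accumulate ubiquitin chains. OTUB1 binds K48-linked chains, so it might hold those instead of MSH2 itself. That would tend to recover a high-molecular-weight smear, though. A clear band at the normal size, in both directions, makes this a less likely explanation.

Finally, it is released into cold detergent overnight, where it could meet new partners. Dilution works against weak contacts, so recovering a few percent of input fits a reasonably stable association, although we can't say when it formed.

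We would therefore have good evidence that OTUB1 and MSH2 can associate specifically when coexpressed under these conditions, which is what this test is suited to show. We wouldn't yet have established direct binding, deubiquitination or a complex at native levels. Our next step is an endogenous pulldown with and without MG132, using OTUB1-depleted cells as the specificity control.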